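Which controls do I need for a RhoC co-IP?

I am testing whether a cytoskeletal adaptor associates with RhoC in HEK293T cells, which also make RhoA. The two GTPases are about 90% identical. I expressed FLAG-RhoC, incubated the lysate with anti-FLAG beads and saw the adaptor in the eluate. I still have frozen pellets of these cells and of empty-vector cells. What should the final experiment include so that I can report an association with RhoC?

The usual design blots for bait and partner beside a negative pulldown, and its flaw is that it cannot reveal whether the capture antibody also collects a relative of the bait. An antibody raised against RhoC could look selective on a Western yet bind folded RhoA, bringing RhoA's partners along. With such an antibody, you would blot every lane for RhoA and repeat the pulldown in RhoC-knockout lysate.

Your beads, however, recognize FLAG, and only RhoC carries that tag. The resemblance between the GTPases gives anti-FLAG no way to confuse them, so the usual design is right for you.

1. Lyse the FLAG-RhoC and empty-vector pellets in the same cold, mild buffer with protease inhibitors. Clear the lysates and match their protein concentrations.
2. Save some of each as input, so you can confirm that both contain similar amounts of adaptor.
3. Incubate equal amounts of lysate with equal volumes of anti-FLAG beads. The empty-vector sample shows what sticks to the antibody and resin. An unrelated FLAG-tagged protein makes a useful second negative.
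4. Wash all samples identically, and elute with FLAG peptide to keep antibody light chain away from the RhoC band.
5. Blot inputs and eluates for FLAG and the adaptor.
6. Repeat with independent transfections, keeping expression modest, since excess bait can encourage associations that are rare at normal levels.

If the adaptor is consistently enriched over the negatives, report that it co-precipitates with FLAG-RhoC. You do not need a knockout line for that statement. The result does not show that binding is direct, and it leaves open whether RhoA can also associate with the adaptor. Should that interest you later, run FLAG-RhoA alongside at comparable expression.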